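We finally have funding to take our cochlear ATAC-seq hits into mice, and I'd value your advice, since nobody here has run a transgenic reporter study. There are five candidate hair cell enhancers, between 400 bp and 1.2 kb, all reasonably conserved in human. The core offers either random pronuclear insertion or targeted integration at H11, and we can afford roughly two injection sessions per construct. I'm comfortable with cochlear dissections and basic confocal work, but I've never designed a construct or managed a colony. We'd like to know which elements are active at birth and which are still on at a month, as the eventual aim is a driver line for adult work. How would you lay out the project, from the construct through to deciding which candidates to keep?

I'd use H11 and breed lines, since a fixed site makes a few animals informative. Random insertion is mainly better if you need multicopy brightness, but requires at least three independent lines per element.

Clone each whole peak, including conserved flanks, upstream of a minimal promoter, nuclear tdTomato and a polyadenylation signal. Use the core's validated backbone, ideally with the low-background Shh promoter, and request promoter-only data. Avoid Cre for now, because it records past activity. Before injecting, check that your peaks remain open in mature hair cell datasets.

Run one session per construct, reserving the second for failures. Confirm both junctions and copy number, then cross two founders per element to wild types. Allow nine to twelve months, budget for cages, and have the core arrange breeding and approvals. C57BL/6J is fine at a month, but develops hearing loss later.

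Examine four to six carriers and negative littermates at P0 and P30. Fix in 4% paraformaldehyde, decalcify P30 cochleae in EDTA for two to three days, and stain for myosin VIIa. Score inner and outer hair cells at base, middle and apex. Call an element inactive only where myosin VIIa looks normal beside littermates. If both signals are missing, record it as inconclusive, since the hair cells may be lost or altered. Confirm P30 positives by RNA in situ, since protein lingers.

Keep elements labelling, say, over 80% of your target cells at P30, with normal hair cell counts and little expression elsewhere, including brain and vestibular organs. Freeze sperm, and rebuild the best with CreERT2.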